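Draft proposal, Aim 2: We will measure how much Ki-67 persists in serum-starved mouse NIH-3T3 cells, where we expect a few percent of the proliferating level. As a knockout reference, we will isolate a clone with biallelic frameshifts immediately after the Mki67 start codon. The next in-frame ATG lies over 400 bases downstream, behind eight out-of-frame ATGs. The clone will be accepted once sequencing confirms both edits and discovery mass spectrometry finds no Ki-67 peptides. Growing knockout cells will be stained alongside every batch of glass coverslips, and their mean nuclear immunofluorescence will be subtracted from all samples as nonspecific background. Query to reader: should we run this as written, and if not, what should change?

We are looking for a few percent of the proliferating signal, so whatever we subtract has to be right to well within that. Sequencing will establish the edits, and the eight out-of-frame ATGs should intercept most scanning ribosomes. What we are taking on trust is that a clone passing these tests makes no Ki-67 at all.

Suppose it makes a little. An early frameshift creates a short reading frame, after which ribosomes can resume scanning and pass several ATGs before they are ready to initiate again. Initiation at a non-ATG codon or splicing around the lesion could also avoid the obstacles. Ki-67 is enormous, so a product missing its first 140 or so residues would keep the repeats that common antibodies recognise. Nor can we count on nonsense-mediated decay, which is often inefficient for stops near the start. Each route is probably weak, but we only need a leak of one percent to be in trouble.

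Would mass spectrometry catch that? Discovery runs routinely miss scarce proteins, so finding no peptides is compatible with exactly this much expression. Worse, our reference cells are growing, when Mki67 transcription is high. A small leak from abundant message could match the real signal in starved cells, and subtracting it would tell us that Ki-67 had vanished. Removing the coding sequence closes all these routes, and since mouse cells can proliferate without Ki-67, it is practical.

Staining alongside each batch already handles antibody and coverslip variation. Growth state is another matter, because starvation changes nuclear size and protein content, and small shifts in nonspecific staining count at this level.

We should change the reference before running this. Delete essentially the whole Mki67 coding region, confirming that no copy remains, and take the background for each condition from deletion cells grown or starved in the same way. Residual protein in the frameshift clone is a risk rather than a certainty, but we can be fairly confident that the proposed checks would miss enough to distort our answer.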